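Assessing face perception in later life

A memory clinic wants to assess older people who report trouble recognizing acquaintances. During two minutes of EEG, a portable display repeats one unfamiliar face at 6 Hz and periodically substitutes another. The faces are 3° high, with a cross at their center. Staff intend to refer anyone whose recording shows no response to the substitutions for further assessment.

This display could send many unimpaired people for referral. Faces of 3° evoke such weak identity responses that even young adults miss significance around half the time with central fixation. The general 6 Hz response usually remains, giving false reassurance.

Increase face height to at least 6.7°, or about 7 cm at 60 cm, beyond which detection improves little. Test several fixation points where possible. For a single recording, put the cross just below the nasion, a sensible but unproven choice.

Score the summed identity harmonics over occipitotemporal electrodes, excluding 6 Hz multiples. Subtract the mean of about 20 neighboring bins and divide by their standard deviation, having removed the adjacent and two most extreme bins. Values above 1.64 indicate detection.

Even then, about one young adult in seven will be missed, so follow any negative result with recordings at the eyes, nose and mouth. Rates may differ in older people. Establish them in healthy volunteers of similar age, lengthening the recording if necessary, before basing referrals on the test.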